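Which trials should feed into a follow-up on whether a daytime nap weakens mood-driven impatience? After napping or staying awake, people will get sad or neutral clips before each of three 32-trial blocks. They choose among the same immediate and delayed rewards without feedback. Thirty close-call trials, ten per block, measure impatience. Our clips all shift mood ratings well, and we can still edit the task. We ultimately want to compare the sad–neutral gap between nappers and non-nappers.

Most people would average all three blocks, trusting the ratings. However, repeated clips can keep people sad while affecting their choices less each time. Averaging may remove a third to a half of the gap, leaving much less for a nap to reduce.

Move all thirty close calls into block one, push secondary trials later, and preregister the nap-by-mood interaction in that block. Evidence on how quickly the effect fades is sparse, so plot the choice gap by block in a pilot of your current version.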